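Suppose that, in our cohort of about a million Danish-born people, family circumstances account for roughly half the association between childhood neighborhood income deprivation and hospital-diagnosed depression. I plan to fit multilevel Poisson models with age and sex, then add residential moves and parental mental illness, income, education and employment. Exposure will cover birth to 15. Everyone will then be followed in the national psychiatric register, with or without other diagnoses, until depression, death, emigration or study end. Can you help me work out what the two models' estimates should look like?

Disadvantaged families cluster in deprived neighborhoods and their children have higher depression rates, so adjustment should pull the rate ratio toward one. Some depression will follow substance use or schizophrenia spectrum diagnoses, but those cases still belong to your outcome, hospital-diagnosed depression. They should be a minority and count identically in both models. Censoring them would change the question and could introduce selection bias.

Expect the first model to give an incidence rate ratio above one, and the second to roughly halve its logarithm. For illustration, 1.10 per standard deviation of deprivation would fall to about 1.05, or 1.20 to about 1.10, probably with narrow confidence intervals that still exclude one.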